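The transport assay I've been reading about is meant to show whether depleting an export protein, SEC23A, slows delivery to the cell surface. In cells making little cargo it hardly does, probably because a relative, SEC23B, copes alone. The slowdown is clear in heavy producers, the very cells one is tempted to exclude.

Expansin, which loosens plant cell walls, has a similar story. It helps an enzyme graft cellulose onto other sugars, but the benefit can vanish at the enzyme's optimum pH, where the enzyme possibly does its own loosening. In both cases, an undemanding test makes a real contributor seem irrelevant.

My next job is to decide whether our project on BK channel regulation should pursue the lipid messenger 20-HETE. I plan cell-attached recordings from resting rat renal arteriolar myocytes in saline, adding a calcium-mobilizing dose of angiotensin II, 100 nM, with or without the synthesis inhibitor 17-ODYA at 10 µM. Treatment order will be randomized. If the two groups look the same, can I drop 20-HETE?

My inhibitor corresponds to the depletion, or to leaving out expansin, and my resting cell to the light cargo load or comfortable pH. A messenger that closes channels has little to do when they are nearly always closed. Unlike those cases, my stimulus also covers its own tracks, because the calcium it releases activates BK. With no visible inhibition for 17-ODYA to prevent, I could abandon the right messenger.

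I therefore need calcium both high and steady before the agonist arrives. Chelation would steady it, but might also stop the phospholipase A2 that supplies 20-HETE's precursor. I'll keep 1.8 mM CaCl2 in the bath, add 1 µM ionomycin, wait for a plateau, and only then add angiotensin II, leaving ionomycin in. Imaging should show no extra calcium rise. Blocker-treated cells will be compared with their own blocker-plus-ionomycin plateau, and I'll interpret them only if the unblocked cells are clearly inhibited.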